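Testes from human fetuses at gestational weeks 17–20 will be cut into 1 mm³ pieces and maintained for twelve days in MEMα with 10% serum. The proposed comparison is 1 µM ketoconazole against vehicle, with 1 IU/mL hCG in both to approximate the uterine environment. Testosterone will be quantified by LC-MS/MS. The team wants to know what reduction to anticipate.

A quick reading of similar testosterone in both arms would declare ketoconazole inactive, although it does lower testosterone in such explants without added hCG. At these ages, the anticipated reduction without hCG is roughly one third. With hCG there may be no clear reduction, though the evidence is slight. Results are inconsistent across laboratories, so a preliminary run will check both expectations.

Each of at least three fetuses will contribute replicate pieces to vehicle and ketoconazole, both with and without hCG. Medium will be renewed every 48 hours, and days 0–4 and 8–12 will be assayed separately to reveal any decline in controls. The endpoint will be 100 × (vehicle − ketoconazole)/vehicle, calculated within each fetus, period and hCG condition. The choice of medium will rest on these effect sizes and not on p-values.

If unstimulated controls approach the quantification limit, we will try the lowest sustaining hCG dose and confirm suppression again. Otherwise, the main series will include hCG if suppression is comparable or stronger with it, and omit it if suppression is weaker.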